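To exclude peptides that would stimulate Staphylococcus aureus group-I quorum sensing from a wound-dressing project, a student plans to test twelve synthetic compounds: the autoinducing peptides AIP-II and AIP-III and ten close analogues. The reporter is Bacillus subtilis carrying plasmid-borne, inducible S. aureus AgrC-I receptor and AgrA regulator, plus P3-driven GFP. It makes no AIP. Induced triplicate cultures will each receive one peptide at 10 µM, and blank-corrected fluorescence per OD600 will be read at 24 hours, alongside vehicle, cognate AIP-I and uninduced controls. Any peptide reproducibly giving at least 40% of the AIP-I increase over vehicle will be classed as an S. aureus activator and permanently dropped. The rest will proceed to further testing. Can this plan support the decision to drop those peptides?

Your controls cover the obvious ways of getting a misleading signal. The vehicle accounts for solvent, uninduced cultures show background expression, and a host that makes no AIP offers no competing ligand. At 10 µM, the peptides add negligible nutrition, and ordinary AIP analogues should not fluoresce like GFP. Bacillus proteases could destroy some over 24 hours, but a missed activator would simply go on to further testing. The irreversible error is a false positive.

That makes the inducible plasmid important. Besides supplying AgrC-I and AgrA, it sets their abundance, and therefore how much receptor activity is needed to turn on P3. If they are plentiful, a peptide that barely activates each receptor could still generate substantial phosphorylated AgrA. Meanwhile, the AIP-I response may have reached the promoter's ceiling, so 40% of its fluorescence need not mean anything like 40% of its efficacy. A dose far above the usual nanomolar range, with a day for GFP to accumulate, could narrow the gap further. The foreign membrane may also alter how readily the receptor switches on.

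Would this matter for these particular peptides? AIP-II and AIP-III bind AgrC-I but inhibit group-I signalling in S. aureus. Their close analogues are therefore plausible antagonists or weak partial agonists. A weak partial agonist could look strongly positive in your AIP-free reporter, yet reduce signalling in S. aureus by displacing native AIP-I. You could then discard a useful inhibitor. Triplicates would reproduce that error, and the uninduced control would miss it because the signal really is receptor-dependent. A positive result for AIP-II or AIP-III would expose the mismatch, although negative results would not clear the analogues.

The plan therefore cannot support permanent exclusion as written. Run it as a preliminary screen, then test the positives in a group-I S. aureus P3 reporter with its native agr system, across concentrations relevant to the dressing. Drop only those that advance or increase activation relative to vehicle there.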